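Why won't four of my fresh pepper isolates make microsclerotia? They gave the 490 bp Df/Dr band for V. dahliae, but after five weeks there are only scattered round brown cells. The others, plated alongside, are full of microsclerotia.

My best bet is that those four aren't V. dahliae. Scattered round brown cells sound like chlamydospores, and a Verticillium-like fungus that makes these without microsclerotia is likely to be Gibellulopsis nigrescens, formerly V. nigrescens, which can give the same 490 bp Df/Dr band. It turns up in pepper and other solanaceous crops, usually as a weak pathogen or secondary coloniser. Since the other isolates behaved normally alongside, medium and incubation are unlikely explanations.

Treat the band as presumptive, though how readily the primers cross-react may depend on your conditions. It could also come from contaminating DNA or amplicon, or a little V. dahliae in a mixed culture. The other possibility is true V. dahliae with microsclerotia arrested early, but that is more typical of repeatedly subcultured strains than of four fresh ones.

Start with a slide beside one from a normal isolate. Chlamydospores sit singly or in short chains, at hyphal tips or along the hyphae, whereas young microsclerotia bud into clusters of swollen cells. Then single-spore the four, extract fresh DNA and sequence ITS using ITS1 and ITS4. This readily separates Gibellulopsis from Verticillium, but compare against type or other well-documented strains of both, as database names can be wrong. Trust a clean sequence over the band.

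Repeat Df/Dr on the old and new extracts at the published annealing temperature, with an extraction blank, water and a known positive. A band only from the old DNA suggests contamination or a mixture. A band that persists in pure Gibellulopsis with clean blanks suggests cross-reaction, which sequencing the product will confirm. Keep the original plates, since purifying could lose a second fungus.

If they do prove to be V. dahliae, try a weak medium such as half-strength PDA or water agar with sterile stem pieces for three to four weeks at 22 °C in the dark, and record them as atypical if nothing forms. If they are Gibellulopsis, replate the source plants if you can before blaming it for any wilt, because V. dahliae may have been there too.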